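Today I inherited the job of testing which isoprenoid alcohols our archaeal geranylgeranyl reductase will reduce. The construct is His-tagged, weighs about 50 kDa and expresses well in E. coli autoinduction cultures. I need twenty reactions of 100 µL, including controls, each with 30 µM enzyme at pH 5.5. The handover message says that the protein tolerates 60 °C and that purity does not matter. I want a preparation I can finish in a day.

I will purify by metal affinity and leave the lysate unheated. This reductase can come through 60 °C at neutral pH and still largely precipitate at pH 5.5, so good substrates could look inactive.

Using mg = µM × mL × kDa / 1000, I need 30 × 2 × 50 / 1000 = 3 mg. At roughly 0.15 mg per millilitre of culture, that means 20 mL, so I will grow 40 mL.

I will lyse for an hour at 37 °C in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF. After clarifying, I will bind to cobalt resin, wash with neutral buffer and elute in a little 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, since acidic elution recovers less.

Acid comes in only at assembly, as 100 mM succinate pH 5.5 with 200 µM FAD and 500 µM substrate. I will start with 65 mM fresh dithionite and verify the pH.

The case against heating is slim, so I will first incubate a pilot for 80 minutes at 37 °C, spin it, run both fractions on a gel and confirm turnover of a known substrate.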